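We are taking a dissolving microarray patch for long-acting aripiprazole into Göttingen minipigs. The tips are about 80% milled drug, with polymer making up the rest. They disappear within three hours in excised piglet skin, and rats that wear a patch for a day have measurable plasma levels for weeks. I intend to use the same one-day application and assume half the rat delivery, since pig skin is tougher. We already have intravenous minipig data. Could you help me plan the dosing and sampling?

Establish wear time in living minipigs before you fix the dose. Tips made mostly of poorly soluble drug can take days to hydrate and separate there, and any that remain attached come out with the patch. After one day you could have almost no depot, so halving the rat figure could overestimate delivery tenfold or more.

The likely reason is water. Excised skin is soaked in buffer and rat skin is thin, while minipig skin is thick and produces no eccrine sweat under a dressing.

1. Pilot your final patch and dressing for 24 hours, 48 hours and a longer period, such as 72 hours. If you cannot run a pilot, make these arms of the main study.
2. Inspect the used patches microscopically, and assay patches, dressings and skin wipes. Surviving tips with much residual drug call for testing longer wear. Image insertion in vivo if you can, since shallow penetration looks similar.
3. Draw plasma just before removal, frequently afterward, daily for a week and then weekly. Prompt disappearance suggests little depot. Even successful dosing may last much less time than in rats.
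4. Calculate the absorbed fraction as F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC is the area under the plasma curve. Assay site skin for unabsorbed drug.
5. Report load minus residual only as an upper bound, because missing drug need not have been absorbed.
6. Adopt the shortest tolerated wear at which tips are gone, residual drug levels off and exposure continues after removal.

Meanwhile, make your assay cover delivery from under 1% to roughly 60%. An extra day can turn negligible delivery into a substantial dose, but the evidence is thin, so treat 48 hours as a starting point for your pilot to check.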